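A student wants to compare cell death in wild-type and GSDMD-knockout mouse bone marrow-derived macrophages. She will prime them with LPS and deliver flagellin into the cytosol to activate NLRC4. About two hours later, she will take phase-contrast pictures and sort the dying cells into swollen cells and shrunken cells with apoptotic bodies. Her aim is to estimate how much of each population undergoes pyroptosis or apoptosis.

**Question 1. When can appearance mislead someone comparing these genotypes?**

It can mislead after NLRP3 activation with nigericin. Knockouts can then look necrotic although caspase-3 and caspase-8 are cleaved. A positive caspase-3/7 reporter does not resolve matters, since pyroptosis also produces one. In that setting, 5 mM ATP is the preferred trigger for scoring shape. Because labs disagree in their findings, one would first try both triggers on one's own cells.

**Question 2. Does that concern apply to her experiment?**

No. She is activating NLRC4 with flagellin, and her cells never encounter nigericin. About two hours after NLRC4 activation, shape agrees with annexin V/propidium iodide staining and with LDH release. She has no reason to change her stimulus.

**Question 3. How should she obtain her estimate?**

She should keep the two-hour time point, since apoptotic cells eventually swell and burst as well. She should count swollen cells as pyroptotic and shrunken, fragmenting cells as apoptotic, then divide each count by the total cells scored for that genotype.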